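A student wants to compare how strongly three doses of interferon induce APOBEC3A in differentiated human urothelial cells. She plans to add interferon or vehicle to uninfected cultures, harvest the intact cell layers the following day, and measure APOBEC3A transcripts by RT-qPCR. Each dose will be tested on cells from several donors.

**How does the signal in this experiment arise?**
Interferon binds its receptor and signals through Janus kinases, which drives APOBEC3A expression in differentiated urothelial cells. RT-qPCR reports the average transcript level across the well.

**When would an early harvest of healthy-looking urothelium mislead?**
It misleads when viral protein is used to time the harvest of BK polyomavirus-infected ureter organ cultures. These have extensive viral antigen at day 14 but almost no APOBEC3. Staining is widespread by day 21, chiefly in antigen-negative cells beside those being extruded, so one fixes at about that day and includes the neighbours in the score.

**Does she need to wait for damage or single out particular cells?**
No. Her cultures contain no virus, and she supplies the inducer to the whole well at a known time. There is no stage of infection to reach and no infected focus to search around. She should harvest the next day as planned, normalise to stable reference genes, and compare each dose with the same donor's vehicle control.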